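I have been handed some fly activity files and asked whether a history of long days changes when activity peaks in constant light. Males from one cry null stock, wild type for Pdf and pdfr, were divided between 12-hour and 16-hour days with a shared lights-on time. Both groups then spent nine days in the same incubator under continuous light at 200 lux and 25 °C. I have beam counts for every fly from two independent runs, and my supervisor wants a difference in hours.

Most people would start by finding each fly's peak and comparing the two group averages at the light level provided. Before doing that, I want to be sure that one level is enough.

It would not be enough if I were comparing cry flies with flies that also lacked PDF or its receptor. Light still reaches those animals through the visual system, and their phase in constant light depends so strongly on brightness that an apparent delay can vanish or become an advance. That job would need recordings at roughly 30, 300 and 1,000 lux.

Both of my groups, however, come from one stock with normal Pdf and pdfr genes. The loss of signaling that creates the problem is absent, and flies lacking only CRY keep nearly the same phase across that range. The ordinary comparison suits these files, so I will proceed.

1. I will remove dead flies and faulty channels, using the same rules for both groups.
2. I will express time as hours after projected lights-on, which the two schedules share.
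3. I will fit a cosine to each fly's second day in constant light and take its peak.
4. I will score rhythmicity and period over days three to nine, since unequal periods would contribute to a phase gap.
5. I will calculate each group's circular mean, subtract the 12-hour group from the 16-hour group, and wrap the answer as ((difference + 12) mod 24) − 12. A positive value will mean a later peak after long days.
6. I will bootstrap flies within each group and run to obtain confidence intervals, then check that the runs agree.

My supervisor will get the difference and its interval, with the lamp type and 200 lux listed in the methods. I have no reason to request more recordings.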